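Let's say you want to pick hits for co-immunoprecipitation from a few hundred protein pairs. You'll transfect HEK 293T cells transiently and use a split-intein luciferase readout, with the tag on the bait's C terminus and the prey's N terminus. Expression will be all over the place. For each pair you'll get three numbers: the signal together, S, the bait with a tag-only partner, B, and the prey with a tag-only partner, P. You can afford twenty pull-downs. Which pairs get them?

Most of you will want to divide S by B times P. Think about what you're assuming: ten times the product, ten times the background. What these cells give you is about five times. You've divided by ten to cancel a factor of five, and so the pairs with strong controls sink. Your list ends up scarcely better than if you'd done nothing.

Why should background follow expression at all? Most likely the two intein halves still have some attraction for each other, and spliced product builds up. And why only fivefold? Perhaps the splicing doesn't follow mass action, or perhaps the measurement squeezes the range, with a floor at the bottom or saturation at the top, and neither of those has the edge.

You do the same thing in both cases, and this is the part to write down. Let non-interacting pairs tell you the background. Shuffle your baits and preys into combinations that have no business binding. Eighty or so in triplicate is a practical number. Make sure they stretch from your lowest product to your highest, and run them with the candidates, some known positives and all the tag-only controls.

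Now plot log S against log(B × P), in base ten, for the negatives only. Fit a straight line, with intercept α and slope β. Every pair's score is log S − α − β·log(B × P), its vertical distance from your line. Zero is background, and one is tenfold over.

Keep a few negatives out of the fit and see that their scores lie flat from left to right. Flag any candidate off either end. If the line is poor or bends, check that your readout is linear and measure expression directly.

You can cut at the negatives' 95th percentile, letting about one non-binder in twenty through. Insist on letting none through, and you'll miss about half the true interactions. Then spend your twenty pull-downs on the pairs standing highest above the line.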